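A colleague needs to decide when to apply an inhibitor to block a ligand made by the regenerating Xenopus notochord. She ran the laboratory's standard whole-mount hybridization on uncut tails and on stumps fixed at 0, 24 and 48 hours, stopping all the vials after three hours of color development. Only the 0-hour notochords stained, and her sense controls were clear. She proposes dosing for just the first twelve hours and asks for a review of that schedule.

The schedule should wait, because this staining cannot show that expression ends on the first day. The only positive samples are also the only ones with an open notochord. Uncut notochords admit reagents poorly, and stumps are covered by epithelium within a day. A continuously expressed ligand could give the same pictures. She might then wash out the drug while the ligand is still being made and wrongly conclude that regeneration does not need it. Her clear sense controls exclude background, but say nothing about penetration.

The essential repair is to let the healed stumps determine the staining conditions. I recommend this order of work:

1. Use spare healed stumps to find a proteinase K concentration and temperature that reveal the notochord without destroying the wound epithelium or blastema. Try 10 µg/mL at room temperature first.
2. Repeat the 24-hour and 48-hour groups with a 15-minute digestion and washes of 10 minutes each in PBS with 0.2% Tween.
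3. Replace the three-hour color reaction with about 24 hours in BM Purple plus levamisole. Cut it short if the matching sense vials start to darken.
4. Retain 0-hour stumps as positive controls, some on her old protocol and some on the new one, where overstaining is acceptable.
5. Open the tails of uninjured tadpoles after fixation. Specific staining there would mean that the transcript was present before any wound.
6. Verify the time course with probe applied to sections, or with a reporter. Sectioning her existing stained tails would not help. Quantitative RT-PCR is a useful supplement, although stumps contain much besides notochord.

The evidence for these timings is slim and qualitative, which makes the pilot necessary. Even afterwards, paler late staining may reflect poorer access and would not justify early washout. If transcript is detectable at 48 hours, the initial inhibitor treatment should extend through that time.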